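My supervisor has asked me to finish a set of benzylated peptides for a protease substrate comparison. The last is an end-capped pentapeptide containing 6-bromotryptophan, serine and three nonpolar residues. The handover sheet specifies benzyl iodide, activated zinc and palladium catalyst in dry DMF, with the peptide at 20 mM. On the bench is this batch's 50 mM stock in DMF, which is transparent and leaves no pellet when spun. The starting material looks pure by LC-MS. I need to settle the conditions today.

A fairly hydrophobic pentapeptide makes me pause, because these can dissolve poorly in DMF, then stall and lose bromine during Negishi coupling. In that case I would use DMF with a minority of DMSO. But this batch is fully dissolved at two and a half times the concentration I need. Length alone is no reason to change solvent, so I will follow the sheet and use neat DMF.

I will redry the zinc and degas the peptide solution with argon for 30 minutes. Under argon, 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 go into the vial, followed by solvent, four equivalents of iodide and the peptide. After a five-minute purge, I will seal it and stir hard at 40 °C for 24–48 hours.

As always, I will integrate product, bromide and debrominated peptide separately at 220 nm, hoping for at least 80% product and under 10% bromine loss. If it disappoints, I will look at moisture first. Otherwise I will centrifuge, purify by reversed-phase HPLC and take an NMR spectrum.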